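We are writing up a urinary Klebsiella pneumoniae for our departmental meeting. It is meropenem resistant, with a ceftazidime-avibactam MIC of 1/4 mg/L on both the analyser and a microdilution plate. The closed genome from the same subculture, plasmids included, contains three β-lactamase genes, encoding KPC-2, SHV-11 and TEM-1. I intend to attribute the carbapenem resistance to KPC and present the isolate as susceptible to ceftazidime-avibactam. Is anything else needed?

Your interpretation is sound, and you can go ahead.

A susceptible ceftazidime-avibactam result misleads when it is the only reason for dismissing a metallo-β-lactamase. Some strains with a working enzyme of that class look susceptible in standard media, apparently for lack of zinc, even when two methods agree. That requires the strain to carry such a gene. You have a complete chromosome and plasmids from the very culture you tested, and all three β-lactamases are serine enzymes. There is no zinc-dependent enzyme for the medium to conceal.

Confirm that the routine controls passed, as you would for any run, and report the MIC as susceptible against the breakpoint of 8/4 mg/L. Name KPC-2 as the carbapenemase. It hydrolyses meropenem and is inhibited by avibactam, which accounts for both results, whereas SHV-11 and TEM-1 are not carbapenemases. Make sure infection control has had the usual notification. You have no discrepancy to investigate, so EDTA testing and zinc supplementation would add nothing to the presentation.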